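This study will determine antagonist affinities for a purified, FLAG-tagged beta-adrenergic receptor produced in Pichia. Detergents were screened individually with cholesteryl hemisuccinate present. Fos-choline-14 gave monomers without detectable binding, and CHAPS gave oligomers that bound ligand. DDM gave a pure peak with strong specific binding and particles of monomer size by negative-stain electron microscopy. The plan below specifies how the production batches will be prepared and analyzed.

Supplementing Fos-choline-14 with a small amount of CHAPS is useful when no single detergent yields active monomers. In this screen, DDM already yields them. We will therefore use a conventional DDM purification, as a mixture would add variables without solving any problem.

1. Buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM stabilizing ligand. Cholesteryl hemisuccinate will remain at the proportion used in the screen.
2. Membranes will be extracted under the successful DDM conditions, with protease inhibitor, and cleared at 100,000 × g for 45 minutes.
3. Affinity and size-exclusion chromatography will be performed with DDM above its critical micelle concentration. Only monomer fractions will be pooled.
4. Each batch will be examined by negative staining to confirm that scale-up has not changed particle size.
5. Stabilizing ligand will be removed or diluted until it no longer competes. Total and nonspecific radioligand binding will be measured at equilibrium, with receptor precipitated by gamma globulin and PEG for filtration. Specific binding will be fitted for Kd and Bmax.
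6. The apparent active fraction will be reported as Bmax (pmol/mg) × mass (kDa) / 1,000,000, because monomeric protein is not necessarily all functional.
7. Antagonist competition curves will provide IC50 values. Provided ligand depletion is negligible, these will be converted using Ki = IC50 / (1 + L/Kd), where L is the free radioligand concentration. Mammalian membranes will serve as the reference, since yeast membranes can understate affinity.
8. A portion will be reconstituted into nanodiscs and tested for agonist-stimulated G protein activation, with empty discs as the control.

The detergent choice will be reopened only if production batches lose binding or cease to be monomeric.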